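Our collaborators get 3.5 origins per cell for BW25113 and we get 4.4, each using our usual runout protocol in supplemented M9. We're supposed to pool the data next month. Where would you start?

I'd start by swapping fixed samples and comparing runout drugs and doubling times. A growth rate difference of about 18% could explain the whole gap. So might using chloramphenicol where they use rifampicin, since it can let initiation continue longer, even with clean peaks. That may not hold for your cultures, so check it in step 3.

1. Have both labs stain and analyse both sets. If the difference follows the measuring lab, compare peak assignment, doublet gating and calculation of the mean.
2. If it follows the culture, match supplements, temperature and aeration, and sample below OD600 0.2 after about ten generations of exponential growth.
3. If growth matches or the drugs differ, test both drug protocols on one split culture with fresh stocks. Weak rifampicin raises counts, while weak or late cephalexin lowers them.

Before pooling, run three biological replicates each under one rifampicin and cephalexin protocol. If an offset remains, include lab as a factor and compare effects against each lab's own controls.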